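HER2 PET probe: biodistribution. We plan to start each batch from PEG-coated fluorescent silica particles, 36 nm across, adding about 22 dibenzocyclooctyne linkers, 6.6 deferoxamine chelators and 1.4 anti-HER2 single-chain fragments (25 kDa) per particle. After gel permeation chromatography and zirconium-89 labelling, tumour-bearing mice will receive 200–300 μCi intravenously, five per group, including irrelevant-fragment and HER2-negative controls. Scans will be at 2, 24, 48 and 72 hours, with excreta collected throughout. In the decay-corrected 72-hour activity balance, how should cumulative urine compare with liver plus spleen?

The glomerulus passes rigid particles only up to roughly 6–8 nm, and larger ones are mostly removed by liver and spleen macrophages. PEG delays this uptake without preventing it. Could the fragments, linkers and chelators push the probe over the filtration limit? That would matter for a 6 nm particle, but at 36 nm ours is already far too large, so trimming them would not help.

Liver plus spleen should therefore greatly exceed cumulative urine at 72 hours in all groups, at roughly tens of percent of the dose against a few percent. Urinary activity will mostly represent detached label or degradation products. Renal clearance would require a much smaller starting particle.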